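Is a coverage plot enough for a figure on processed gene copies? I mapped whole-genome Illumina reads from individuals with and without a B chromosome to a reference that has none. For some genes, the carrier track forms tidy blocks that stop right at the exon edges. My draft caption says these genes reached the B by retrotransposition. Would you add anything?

You need reads showing the structure. A full-length copy can draw the same blocks if its introns have diverged beyond short-read alignment, and conservation can end right beside splice sites. Map carrier and noncarrier long reads with a genomic aligner. Carrier excess extending through variant-rich introns points to full-length copies. Also run candidates, including clipped and unmapped reads, separately through a splice-aware aligner, since ordinary settings can miss retrocopies. Exons joined directly would support your caption. Until then, write that the exons are amplified, consistent with retrocopies or complete copies with divergent introns.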